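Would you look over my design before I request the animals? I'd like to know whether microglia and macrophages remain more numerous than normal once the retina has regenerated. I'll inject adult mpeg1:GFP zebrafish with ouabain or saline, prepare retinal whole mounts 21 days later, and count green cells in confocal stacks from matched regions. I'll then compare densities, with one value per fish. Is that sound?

Yes, it is. The time to worry about mpeg1 counts is the first one to three days after a destructive lesion, when the mCherry reporter misses some macrophage-like cells in sections and you should count by L-plastin instead. You are collecting at day 21, and mpeg1:GFP is adequate for counting in regenerated whole mounts 14–21 days after ouabain. You therefore don't need an extra antibody for this comparison. Keep your regions and imaging settings consistent between groups, and go ahead with the GFP counts as planned.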